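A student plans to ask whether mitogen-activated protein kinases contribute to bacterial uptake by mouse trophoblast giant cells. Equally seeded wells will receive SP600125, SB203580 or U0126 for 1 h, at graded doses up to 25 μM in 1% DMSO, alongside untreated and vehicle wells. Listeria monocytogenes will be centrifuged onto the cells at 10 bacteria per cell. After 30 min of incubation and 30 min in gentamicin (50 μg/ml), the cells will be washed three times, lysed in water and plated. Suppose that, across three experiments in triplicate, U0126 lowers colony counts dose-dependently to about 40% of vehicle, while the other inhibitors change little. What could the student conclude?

Gentamicin protection was developed with adherent cultured cells, typically epithelial lines. It relies on the cells staying attached, keeping the antibiotic out and releasing live bacteria on lysis. Trophoblast giant cells are unusually large, polyploid and phagocytic, but they adhere well, have intact membranes and can be lysed in water, which Listeria tolerates. Their active endocytosis could admit some gentamicin, although 30 minutes allows little accumulation. The method should therefore transfer well.

The main alternative explanation is that U0126 kills or detaches host cells, exposing their bacteria to gentamicin or removing them in the washes. To explain the result alone, it would have to eliminate roughly 60% of the infected cells in about two hours, beyond any effect of the matched 1% DMSO. That is unlikely at up to 25 μM, and slower proliferation cannot explain it in these non-dividing cells over so short a period. Dose dependence does not itself exclude toxicity, and a parallel viability stain would document the point, but substantial cell loss is not expected.

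Colony counts also reflect survival and growth after entry. However, the bacteria spend at most an hour inside the cells, much of it in or escaping from the vacuole. This leaves little time for a 2.5-fold difference to arise through replication or killing, so the counts should mainly reflect uptake.

The student can reasonably conclude that U0126 reduces Listeria uptake by about 60%, supporting a contribution from the MEK1/2–ERK pathway. JNK and p38, targeted by SP600125 and SB203580, show no evident requirement under these conditions, provided those inhibitors engaged their targets. The result does not separate attachment from engulfment or show that all uptake needs ERK. Reduced ERK phosphorylation and agreement with a second MEK inhibitor would strengthen the pathway assignment.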